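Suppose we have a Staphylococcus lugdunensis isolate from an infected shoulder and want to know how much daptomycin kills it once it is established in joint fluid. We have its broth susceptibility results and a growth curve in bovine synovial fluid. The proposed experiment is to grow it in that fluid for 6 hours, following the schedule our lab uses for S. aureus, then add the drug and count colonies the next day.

A survivor count reflects both the drug and the state of the cells it meets. In synovial fluid, staphylococci gather into aggregates that enlarge during incubation. Dosing time therefore sets aggregate size, which may affect killing.

Shaken S. aureus cultures reach 5–30 µm in about 6 hours and form visible clumps by about 9. S. lugdunensis aggregates may stay smaller, so borrowing the schedule need not reproduce the size. Evidence for this species is thin, and even S. aureus results vary between labs. It follows that we should choose the size and determine the time ourselves.

1. Because infected joints can contain microscopic aggregates or visible clumps, take targets from patient aspirates where possible. Inspect the whole sample, stain with SYTO 9, and measure each aggregate's widest span by confocal microscopy. Without aspirates, 5–30 µm is only a provisional target borrowed from S. aureus.
2. To relate size to time, shake 10^5 CFU/ml at 37°C and 200 rpm in the final vessel and fluid lot. Image before, at and after 6 hours.
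3. Dose one set when most cells lie in the microscopic target range with no visible clumps, restarting with a shorter incubation if clumps appear. Dose another once clumps are visible, if they form. Add an equal volume of double-strength drug in synovial fluid. Defining readiness by poor killing would make the reasoning circular.
4. Since one aggregate can yield just one colony, disperse parallel wells before counting the load at dosing. Use 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Confirm by Gram stain, and cross-check against a resazurin standard curve.
5. Since load and medium also affect killing, match that load in broth and in synovial fluid dosed at inoculation.
6. After 24 hours, centrifuge to read the minimum inhibitory concentration, then disperse and plate. A 99.9% kill means survivors divided by load at dosing is at most 0.001.

Each result belongs to the size tested, so a general conclusion requires both sizes.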